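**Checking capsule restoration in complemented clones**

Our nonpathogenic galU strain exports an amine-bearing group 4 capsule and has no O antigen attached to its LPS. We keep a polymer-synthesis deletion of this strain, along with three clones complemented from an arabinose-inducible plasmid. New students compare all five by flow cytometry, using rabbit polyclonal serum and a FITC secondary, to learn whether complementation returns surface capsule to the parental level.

Fluorescence comes only from polymer that stays on a cell through every spin and incubation. Our capsule probably detaches easily, so even the parent can look dim and variable when stained alive.

1. Harvest induced cultures at OD600 0.5 with a single gentle spin. Omit rinses, which risk removing capsule.
2. Suspend immediately at 2 × 10^7 cells/mL in PBS plus 0.5% formalin, and rotate overnight at room temperature. This step matters most. Although the amines seem a reason to avoid formaldehyde, they probably let it fasten the capsule down, and polyclonal antibodies can still bind. Exclude Tris, glycine and BSA, which consume fixative.
3. Wash, then apply primary and secondary antibodies, washing after each. Postponing fixation until this point will not restore the signal.
4. Subtract each secondary-only mean to remove background, then compare clones with the parent.
5. Validate with live and fixed halves of independent cultures, because the benefit is established for only one polymer. Look for stronger, steadier staining with negative deletion and preimmune controls. Shorten fixation if staining falls, as epitopes may be damaged.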